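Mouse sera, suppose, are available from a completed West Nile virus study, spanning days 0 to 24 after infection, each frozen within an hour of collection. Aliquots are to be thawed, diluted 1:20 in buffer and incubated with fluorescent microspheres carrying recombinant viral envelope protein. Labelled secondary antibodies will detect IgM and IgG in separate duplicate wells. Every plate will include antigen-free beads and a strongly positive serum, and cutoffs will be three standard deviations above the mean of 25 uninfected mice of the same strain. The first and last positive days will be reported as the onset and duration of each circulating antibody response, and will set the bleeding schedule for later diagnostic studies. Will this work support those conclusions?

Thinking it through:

The instrument records fluorescence from secondary antibody held on each bead. That signal reflects circulating antibody only if mouse antibody binds the envelope protein and then remains accessible to the detector. Accessibility is the doubtful step, because these sera are unheated and only lightly diluted.

Prompt freezing preserves complement, and a 1:20 dilution can leave enough to act. IgM and clustered IgG on an antigen-coated surface recruit C1, leading to deposition of C4 and C3 fragments that can obstruct the secondary antibody. A positive serum could therefore read low or negative, though findings on this suppression differ between laboratories. Early and waning responses have little signal to spare, so onset could appear late and IgM could seem to disappear early. Antigen-free beads and uninfected sera would miss this because neither forms the relevant immune complexes, while a strongly positive control could stay above the cutoff despite substantial masking.

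Competition is a second possibility, since rising IgG can occupy sites that IgM would otherwise bind, even in separate detection wells. This matters mainly when antigen is limiting, and further dilution should relieve it. Background binding is less worrying, as the control beads and 25 strain-matched mice provide a reasonable baseline. The sampling window imposes a simple limit: IgG will almost certainly persist beyond day 24, so positivity then gives only a minimum duration.

As written, the assay risks understating both responses and passing that error into later bleeding schedules. Complement interference is likely, although the number of days it would shift is uncertain. The sera, including cutoff and positive controls, should be heated at 56 °C for 30 minutes before testing. First compare heated and unheated aliquots from early, middle and late bleeds at 1:20 and two higher dilutions, to confirm that heating recovers signal and to select a dilution where IgM is not suppressed. The resulting dates can then guide bleeding as windows of detectability, with responses still positive on day 24 reported as ongoing.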